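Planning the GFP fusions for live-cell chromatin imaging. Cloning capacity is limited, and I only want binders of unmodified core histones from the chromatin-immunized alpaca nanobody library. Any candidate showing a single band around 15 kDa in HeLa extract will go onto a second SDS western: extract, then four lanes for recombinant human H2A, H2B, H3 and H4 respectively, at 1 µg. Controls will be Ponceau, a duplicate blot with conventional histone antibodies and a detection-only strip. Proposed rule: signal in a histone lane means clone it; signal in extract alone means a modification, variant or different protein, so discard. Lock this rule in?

The extract lane and the recombinant lanes differ in modifications and variants, as the rule assumes. They also differ in that the extract contains all four histones together, whereas each recombinant lane contains only one. An alpaca immunized with chromatin encountered assembled histones, and nanobodies often recognize folded surfaces, including those formed jointly by H2A and H2B or by H3 and H4.

SDS would seem to make that irrelevant, because it separates the partners. However, H2A and H2B are nearly the same size and migrate close together, and proteins can partly refold as SDS is removed during transfer and washing. Where their bands overlap, some dimer surface could reform on the membrane. A nanobody against unmodified H2A–H2B could then give a single band near 15 kDa in extract and nothing in any individual lane. The rule would discard it, although such a binder could be particularly useful in living cells, where histones are folded and paired. The same route is less likely for H3–H4, since those proteins resolve further apart.

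The planned controls cannot expose this. Ponceau and conventional antibodies establish that the histones transferred and are detectable, and the detection-only strip excludes reagent background. All would look correct while a dimer binder was being rejected. Insufficient antigen is an unlikely explanation for a negative lane, because 1 µg should match or exceed the amount of each histone in an ordinary extract load. A positive lane does support modification-independent binding, although accessibility in chromatin will only become apparent with the fusion.

The discard half of the rule should not be locked in. Add one lane containing recombinant H2A and H2B together, at 1 µg each, to the same second western, which needs no new reagents or cloning. Clone candidates that recognize either an individual histone or the mixture, treating mixture-only signal as probable recognition of the unmodified dimer. Discard those that remain positive in extract alone, without taking that result as proof of a modification, variant or different protein.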